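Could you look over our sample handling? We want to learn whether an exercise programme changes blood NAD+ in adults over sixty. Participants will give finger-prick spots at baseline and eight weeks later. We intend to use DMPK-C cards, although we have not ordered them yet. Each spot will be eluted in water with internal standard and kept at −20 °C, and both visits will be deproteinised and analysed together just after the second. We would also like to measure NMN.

Your baseline eluates would spend two months frozen in water, and from DMPK-C cards that raises measured NAD+ to around 1.5 to almost 3 times the true starting reading. The follow-up samples would hardly be stored at all, so exercise could appear to lower NAD+ while doing nothing. Enzymes that withstand drying may be producing NAD+ in the tube, or the internal standard may be disappearing during storage. Here is what I would do.

1. Add the solvent before freezing. Mix each fresh eluate with two volumes of acetonitrile, for example 50 µL with 100 µL. The resulting 67% acetonitrile prevents the rise. Adding it at your final deproteinisation is too late.

2. Order DMPK-B cards and keep them at 4 °C. Their eluates do not rise even in water. Buy that particular product, as another guanidinium-coated card might not perform the same way. DMPK-A and Whatman 903 share the problem of DMPK-C.

3. Rehearse the workflow with a few volunteers. Analyse part of each eluate immediately, and freeze the rest for eight weeks with and without acetonitrile. Require 85–115% of the immediate result, enforcing the upper limit as strictly as the lower.

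4. Measure fresh blood from those volunteers too. Cards read low before any storage, by about a quarter for untreated ones. Run the blood promptly, because its NAD+ shows a smaller, temporary rise in the refrigerator.

5. Handle NMN separately. It reads low in stored eluates, and with untreated cards acetonitrile makes it lower still. Give it its own spot and analyse that eluate straight away.

6. Replace any affected eluate that gets stored in water by mistake. Extract a spare spot whose storage you have validated, or collect again. Do not apply a correction factor, treat the reading as a minimum, or use it to exclude deficiency.

Order the DMPK-B cards now, and start baseline visits once the rehearsal passes.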